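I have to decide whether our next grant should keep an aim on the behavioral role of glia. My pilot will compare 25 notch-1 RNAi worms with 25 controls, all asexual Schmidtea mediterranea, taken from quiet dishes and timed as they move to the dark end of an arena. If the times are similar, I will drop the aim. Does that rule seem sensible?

That rule could discard a real defect. Rested notch-1 knockdowns nearly keep pace with controls, but after shaking under light they lag or fail while controls stay normal. Their missing glia are most likely responsible, although Notch inhibition elsewhere may contribute.

Time both groups at rest, shake them at 50 to 100 rpm under a direct LED for 20 minutes without warming the water, and promptly time them again. Compare the groups' changes, including worms that never arrive. Decide on the aim only once you have that comparison.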